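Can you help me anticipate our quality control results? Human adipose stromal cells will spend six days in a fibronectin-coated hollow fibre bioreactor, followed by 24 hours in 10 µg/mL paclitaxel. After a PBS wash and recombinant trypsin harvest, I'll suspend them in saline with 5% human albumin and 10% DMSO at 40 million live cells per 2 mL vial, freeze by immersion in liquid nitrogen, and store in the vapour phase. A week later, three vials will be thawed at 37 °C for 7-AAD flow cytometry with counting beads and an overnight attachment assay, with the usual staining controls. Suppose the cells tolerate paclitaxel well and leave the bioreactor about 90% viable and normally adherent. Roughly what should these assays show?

The freezing step will dominate your results. Protection by 10% DMSO depends on slow cooling, around 1 °C per minute, which lets water leave the cells as ice forms outside them. A 2 mL vial immersed in liquid nitrogen cools at very roughly 100 °C per minute or more, so water stays inside and forms lethal intracellular ice. This mixture is also far too dilute to vitrify, and neither albumin nor rapid thawing will rescue it.

To preserve your starting quality, cool the vials in a controlled-rate freezer, or a passive freezing container at −80 °C, before moving them to the vapour phase. That would plausibly give 70–90% viability.

With direct immersion, expect all three vials to fail. Most remaining cells should be 7-AAD positive, with abundant debris. As a rough estimate, bead counts will show fewer than 20% of the 40 million live cells recovered, possibly only a few percent, and very few cells will attach and spread overnight.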